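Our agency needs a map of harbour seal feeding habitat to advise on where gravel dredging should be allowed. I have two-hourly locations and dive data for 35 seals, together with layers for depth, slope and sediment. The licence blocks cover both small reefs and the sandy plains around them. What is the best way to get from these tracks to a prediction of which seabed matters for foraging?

Most people would label search and transit with a pooled two-state hidden Markov model, then regress those labels on habitat. However, loose searching can end up labelled transit, especially in seals that favour it. Your plains could then look like mere corridors.

Settle the labels first. Fix non-diving and unreliable intervals as known states, then fit pooled two-state and three-state movement models (gamma steps, zero-mean wrapped Cauchy turns, about 25 starts). Map both. Adopt focused search, broad search and transit if the middle state forms coherent winding stretches and leaves only fast, directed travel in transit. Otherwise retain two, even if BIC prefers three. Check how each seal's search total changes.

With three states, fit two logistic mixed models on your habitat layers, each with random intercepts for seal. Contrast all search with transit, then focused with broad search. Calculate P(focused) = P(search) × P(focused | search), and supply maps of both total and focused search.

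These show putative foraging until accelerometers or video verify it. Be cautious near haulouts, where resting mimics search.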